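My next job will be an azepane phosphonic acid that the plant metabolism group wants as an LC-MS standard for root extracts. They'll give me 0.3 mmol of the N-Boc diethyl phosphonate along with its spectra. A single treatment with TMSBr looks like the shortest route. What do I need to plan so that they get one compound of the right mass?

A product 28 mass units too heavy after this kind of deprotection can carry its extra ethyl on either oxygen or nitrogen. N-Boc piperidinyl phosphonates get N-alkylated under one-pot TMSBr conditions, and longer stirring won't undo that. My ring is one carbon larger and I don't know that it behaves alike, so I'll check.

I'll run a few milligrams plain, and a few with the first remedy to try. That means vacuum-drying the substrate with 3.5 equivalents of 3-mercaptopropyl silica for at least 30 minutes, then stirring for 5 minutes with dry acetonitrile and 6.0 equivalents of triethylamine. Only then do 5.0 equivalents of TMSBr go in, dropwise at 0 °C. After 12–48 hours at room temperature, I'll quench both for LC-MS.

Should both show +28, I'll desalt the treated sample for proton NMR, then allow more time for O-ethyl or try extra silica for N-ethyl. A clean plain run lets me drop the additives. If the peak turns up only without them, I'll make the standard with both.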